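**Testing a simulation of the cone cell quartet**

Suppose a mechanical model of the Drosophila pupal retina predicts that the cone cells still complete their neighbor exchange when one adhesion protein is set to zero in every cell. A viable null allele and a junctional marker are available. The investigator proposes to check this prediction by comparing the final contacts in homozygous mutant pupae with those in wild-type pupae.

The choice of genotype follows from the claim being tested. When the claim is that a protein has no role, a whole-animal mutant is insufficient. Cone cells appear to rearrange properly in flies without Roughest, for example, although a sizeable minority of quartets fail when it is missing only from the two cells gaining contact. Detecting such effects requires mosaics, scored according to the positions of the mutant cells.

Here the simulation removes the protein from every cell, and a null animal reproduces exactly that condition. Mixed clusters would introduce boundaries between genotypes that the simulated tissue does not contain. The proposed experiment is therefore the appropriate one.

Raise mutant and control pupae under the same conditions, and dissect them at an age when controls have completed the exchange. In each retina, determine the proportion of quartets whose polar and equatorial cells share a junction, then compare genotypes across several animals. Count the prediction as supported if the mutants complete the exchange, and revise the model if they do not.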